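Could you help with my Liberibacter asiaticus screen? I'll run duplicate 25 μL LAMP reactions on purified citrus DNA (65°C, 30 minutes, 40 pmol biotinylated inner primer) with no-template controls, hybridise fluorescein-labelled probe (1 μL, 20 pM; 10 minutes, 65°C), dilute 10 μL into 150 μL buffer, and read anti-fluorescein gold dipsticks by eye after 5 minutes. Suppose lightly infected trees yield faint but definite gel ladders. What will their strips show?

I first wonder whether reading by eye could miss a product that a gel shows. A faint ladder represents roughly tens of nanograms of DNA, or hundreds of femtomoles of target repeats. Gold dipsticks generally need something around a femtomole of doubly labelled product, so there should be ample amplicon.

But only product carrying the fluorescein probe can bring gold to the test line. One microlitre at 20 pM contains 2 × 10⁻¹⁷ mol, or 0.02 fmol. Taking 10 μL of the 26 μL mixture leaves about 0.008 fmol, even with perfect hybridisation and all the liquid running up the strip. That is roughly a hundredfold below my estimate for a visible line, and more amplification cannot raise this ceiling.

Unused biotinylated primer also competes for the test line. At most about 15 pmol is transferred, an amount this format ordinarily tolerates, so I would not expect it to cause failure by itself.

As written, I expect the lightly infected trees to show a control line only, falsely reading negative. Heavily infected trees should do the same. I would check whether “20 pM” was meant to be 20 pmol, which is 1 μL of 20 μM and a million times more. I would use roughly 1–20 pmol of probe per reaction, confirming the amount with a weak known positive and a no-template control. With that corrected, samples giving faint but specific ladders should give visible test lines.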